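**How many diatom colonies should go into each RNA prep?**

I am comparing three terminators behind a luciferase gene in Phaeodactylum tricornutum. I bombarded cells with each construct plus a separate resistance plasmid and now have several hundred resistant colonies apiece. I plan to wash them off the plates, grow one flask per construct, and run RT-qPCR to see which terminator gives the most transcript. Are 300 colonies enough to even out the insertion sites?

Each colony arises from a cell that expresses the resistance gene, but its luciferase cassette may be missing, broken or silent. Your flask therefore gives roughly f × m + b: the expressing fraction times its mean level, plus background. If f is small, background can make different terminators look alike by RT-qPCR, even when a sensitive luciferase assay separates them. Washing in more colonies does not raise f.

**So find out how many express before you extract anything.** This caution comes from limited evidence in Chlamydomonas, where labs' results are mixed, and you need to check whether it applies to your diatom.

1. Pick the same number of colonies at random for each terminator, starting with about 160, and grow them in your usual medium in 96-well plates.
2. Read luciferase, subtract the untransformed parent's reading, and divide by chlorophyll fluorescence. Note the fraction above background.
3. If most clones of all three constructs express, ordinary pooling should do. If few do, say a third or less, keep the best five of each. Finding five takes about 5/f colonies, so extend all three screens equally if one comes up short.
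4. Grow those clones separately and assay them again, since expression can fade.
5. Mix equal cell numbers and make DNase-treated RNA. A mixture counts as one sample, so repeat the bombardment for replicates.
6. Take ΔCq as transgene Cq minus reference Cq, subtract your standard terminator's ΔCq to get ΔΔCq, and compute 2^(−ΔΔCq). Make sure amplification is well clear of parental and no-reverse-transcriptase controls, and that transcript tracks light output.
7. Pool the leftover colonies by construct and measure their luciferase.

Present the fold change as a comparison of top expressers, together with each expressing fraction and the unselected activity. It is not a population mean, and it omits clones that make RNA but no active enzyme.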